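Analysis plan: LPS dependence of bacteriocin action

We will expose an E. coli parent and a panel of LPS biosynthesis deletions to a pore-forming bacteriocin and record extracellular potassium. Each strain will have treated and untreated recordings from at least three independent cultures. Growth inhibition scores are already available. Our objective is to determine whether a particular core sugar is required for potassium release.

Negative controls will lack a transferase acting at or before that sugar. They will qualify only if treated and untreated efflux match at our dose and duration. We will report drift-corrected initial slopes relative to the parent's.

Precursor-supply deletions will count as possible responders because they can leak. With low-dose colicin N, ΔgalU responds almost normally, whereas ΔwaaG and ΔwaaF do not respond. Growth scores will not determine controls, since they can overstate or understate efflux. Any responding supply mutant will prompt LPS analysis and comparison with the matching transferase deletion.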